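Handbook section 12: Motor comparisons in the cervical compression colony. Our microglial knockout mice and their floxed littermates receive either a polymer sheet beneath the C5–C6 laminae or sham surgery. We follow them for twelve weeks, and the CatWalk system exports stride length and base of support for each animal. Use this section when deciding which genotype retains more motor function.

The usual first move is ranking by stride, but a stronger, more painful genotype may guard its paws and wrongly finish last.

1. Run von Frey and tail flick tests alongside gait, because footprints cannot separate pain from weakness.
2. Measure endpoint swim speed, because swimming minimizes paw loading.
3. Keep all rotarod sessions for the endpoint, since practice might be therapeutic.
4. Rank by those two tasks relative to same-genotype shams. Hypersensitive mice that perform better but walk worse are probably guarding.
5. Rerecord gait under non-sedating analgesia, since that interpretation has limited support.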